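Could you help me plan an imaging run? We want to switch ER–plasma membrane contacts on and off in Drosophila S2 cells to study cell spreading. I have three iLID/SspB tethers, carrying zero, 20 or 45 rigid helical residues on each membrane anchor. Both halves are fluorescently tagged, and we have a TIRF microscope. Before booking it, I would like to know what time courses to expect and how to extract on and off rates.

Plan the booking around the 45-residue construct. Expect its contacts to form soonest, grow largest, dissolve most slowly and settle furthest above baseline. The spacerless tether should reverse best, with the 20-residue version in between.

You might expect a short tether to hold longest by concentrating the partners, but that gives the wrong order. Sharing a photoswitch does not equalize recovery either. Extra reach may engage more tethers per contact, although that is unproven. The trend is known for only a few rigid lengths in mammalian cells, so test its direction and size in your fly cells.

1. Estimate each gap as the dimerizer plus both spacers, at 0.15 nm per helical residue. Starting from about 9 nm, yours are roughly 9, 15 and 23 nm.
2. Match expression and illumination. High expression enlarges contacts just as a spacer does, while brighter light adds contacts and speeds formation and recovery.
3. Record a baseline, activate, and follow recovery at non-activating wavelengths. With dim activation, allow for a recovery half-time of several minutes even without a spacer. Continue until each plateau is stable.
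4. Segment the plasma membrane partner, since ER structures can resemble puncta. Apply a top-hat filter and Otsu threshold, and exclude pre-existing intracellular spots.
5. Measure area fraction, mean size and density. Longer spacers should give larger islands in similar numbers. TIRF brightness alone is unsuitable because it also depends on the gap.
6. Fit the rising area fraction with A(t) = A₀ + ΔA(1 − exp(−k_on·t)) and the decline with A(t) = P + (A_peak − P)exp(−k_off·t), leaving P free.
7. Report both half-times, ln2/k, and the residual fraction, (P − A₀)/(A_peak − A₀).

Confirm return to baseline before stimulating again. If you adopt the shortest tether for clean switching, check that its narrow gap admits the proteins you care about.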